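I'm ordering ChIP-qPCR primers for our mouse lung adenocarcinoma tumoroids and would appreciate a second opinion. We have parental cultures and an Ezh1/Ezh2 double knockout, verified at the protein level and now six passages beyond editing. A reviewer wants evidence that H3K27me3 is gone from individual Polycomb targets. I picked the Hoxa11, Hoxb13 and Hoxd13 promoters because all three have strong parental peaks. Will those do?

Hox promoters are the customary choice, but they can mislead in tumoroids lacking only Ezh2, where they stay methylated and silent, perhaps because of EZH1. Your cells lack both PRC2 catalytic subunits, so that concern does not apply. Order the primers.

Run H3K27me3 and IgG immunoprecipitations on equal amounts of chromatin from each genotype, and include an unmarked active promoter as a negative control. Report percent input across biological replicates. Expect all three Hox promoters to drop to around background, and present that as the loss your reviewer requested.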